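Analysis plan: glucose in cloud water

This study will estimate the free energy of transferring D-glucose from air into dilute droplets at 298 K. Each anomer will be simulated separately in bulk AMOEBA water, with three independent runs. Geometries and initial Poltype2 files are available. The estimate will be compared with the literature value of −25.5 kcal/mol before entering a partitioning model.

Oxygen quadrupoles will retain their full gas-phase values. Conventional scaling to 0.6–0.7, developed for small alcohols, would weaken glucose's hydrogen bonds and make transfer roughly 4–6 kcal/mol less favorable than the reference. Before production, we will audit the files against unscaled multipoles and divide out any reduction. Results will be weighted 36% α and 64% β. Because the reference is uncertain, dilute diffusion will provide a second check. We accept poorer diffusion at high concentration and will exclude drying droplets above about 0.5 mol/kg from our conclusions.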